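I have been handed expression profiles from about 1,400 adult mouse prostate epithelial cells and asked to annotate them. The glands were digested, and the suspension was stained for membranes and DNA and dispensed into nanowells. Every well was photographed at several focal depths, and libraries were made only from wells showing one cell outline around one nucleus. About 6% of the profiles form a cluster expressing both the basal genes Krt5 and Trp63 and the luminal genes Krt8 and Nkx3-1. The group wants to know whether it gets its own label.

My first question is whether each profile belongs to one cell. Basal and luminal cells touch, and epithelial neighbors can stay joined through digestion and even sorting. When such a suspension is barcoded unseen, estimated doublet rates can approach 30%, far above what loading predicts. With data like that, I would compare this cluster with a synthetic average of its two parents before labeling it.

These wells were inspected before lysis, though. An attached pair would have shown two nuclei and never become a library. Imaging-verified isolation is the confirmation I would otherwise request, and I already have it. I can annotate in the ordinary way.

First, I will filter on detected genes and mitochondrial fraction, and make my routine check for background RNA, since a photograph says nothing about transcripts floating in the buffer.

Second, I will normalize and cluster the retained cells, checking that the group survives modest changes in resolution and is not confined to one animal or chip.

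Third, I will score cell cycle and dissociation stress. If Mki67 or Fos dominates the cluster, its description should reflect that.

Fourth, I will run differential expression against the basal and luminal clusters. I will also plot the two programs cell by cell, to see that the same cells carry both.

Finally, if it passes those routine checks, I will label it "basal-luminal co-expressing cells" and keep it for integration. I have no reason to impose a high expected doublet rate, which would only make a classifier discard verified single cells.

The label will describe expression alone. If the group wants to call these cells progenitors, they will need lineage tracing to show what the cells produce.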